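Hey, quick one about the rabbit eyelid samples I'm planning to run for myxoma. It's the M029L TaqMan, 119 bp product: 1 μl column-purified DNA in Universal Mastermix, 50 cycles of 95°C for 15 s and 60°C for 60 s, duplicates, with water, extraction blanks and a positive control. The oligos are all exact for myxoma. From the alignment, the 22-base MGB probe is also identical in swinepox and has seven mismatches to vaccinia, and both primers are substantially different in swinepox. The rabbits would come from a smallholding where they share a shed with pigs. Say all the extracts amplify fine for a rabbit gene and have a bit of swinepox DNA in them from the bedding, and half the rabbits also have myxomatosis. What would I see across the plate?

The first question is whether an identical probe site lets swinepox give a signal. A TaqMan probe is cleaved when polymerase extending from an upstream primer runs into it, and a detectable curve requires that target to be amplified exponentially. Probe binding to a little unamplified swinepox DNA gives no measurable fluorescence, and ties up a negligible share of the probe. With both primers substantially mismatched, productive priming at 60°C is very unlikely. Occasional extension from one primer would give only linear copying, far below detection even after 50 cycles. Cross-reaction would need both primers to extend despite their mismatches, which is mainly a concern when differences are few and spare the 3′ ends. The vaccinia mismatches have no bearing on these samples.

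The second possibility is that real myxoma DNA reaches unaffected rabbits' samples, through the shared shed or during handling of heavily loaded lesions. Fifty cycles can reveal a few copies, so an occasional late curve, perhaps beyond roughly cycle 35 and in only one duplicate, is possible. That would be thousands of times less template than a typical lesion supplies and should be easy to distinguish. It would call for re-extraction or resampling, with the blanks helping to identify laboratory contamination.

The plate should therefore split by myxoma status. The half with myxomatosis should give clear, early curves in both duplicates, at a rough estimate between cycles 15 and 25, and the positive control should amplify. The other rabbits should stay flat despite their swinepox DNA, as should the water and extraction blanks. Successful amplification of the rabbit gene supports reading those flat traces as true negatives.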